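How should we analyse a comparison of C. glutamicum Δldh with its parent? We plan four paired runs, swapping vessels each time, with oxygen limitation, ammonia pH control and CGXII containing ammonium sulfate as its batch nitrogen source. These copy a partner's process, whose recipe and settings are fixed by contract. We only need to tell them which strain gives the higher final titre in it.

Vessel bias is the obvious objection, but swapping takes care of it. More interesting is the stripped-back medium, since inadequate nutrition can be misread as the cost of an intervention. Separated, early-weaned mouse pups look stressed on recovery gel but nearly normal on chow, possibly because the gel underfeeds them.

Your mutant may indeed be held back. Without urea, Δldh can grow half as well as its parent, and urea can close the gap, for unproven reasons. Anyone seeking its potential should test urea before blaming redox balance, and shortlist by product per biomass.

That misleads only when a conclusion reaches beyond the medium used. Your partner cannot change the recipe, so any handicap belongs in the answer. Run as planned, take the titre difference within each pair, and report the mean with its 95% confidence interval for that process.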